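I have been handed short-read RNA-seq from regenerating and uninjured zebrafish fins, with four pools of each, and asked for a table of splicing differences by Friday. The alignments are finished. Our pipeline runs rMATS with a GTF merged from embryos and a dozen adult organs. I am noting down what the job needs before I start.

That GTF contains isoforms fins never express, and rMATS will build events from them. My list could grow considerably, gaining real changes alongside nonexistent structures. A stricter P cutoff won't clear them all, because it only tests changing counts. I therefore need evidence for each path separately. Without fin long reads, I'll pool both conditions and require split reads at every defining junction, including both sides of an included exon. I'll keep whatever passes, even if only the merged GTF finds it. This filter is unvalidated, so key events get RT-PCR.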